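How do you know that your label belongs only to the thing you want?

Microbiologists who give mice a bacterial strain often recognise it afterwards by reading seven genes. Bacteria already living in the animals can match at all seven, and are then counted as the introduced strain even if it never took hold.

Genome researchers track the silencing complex HUSH through one component, MPP8. That protein has other partners, so a stronger signal can conceal a loss of HUSH itself. Both groups need a second identifier, because the first is shared.

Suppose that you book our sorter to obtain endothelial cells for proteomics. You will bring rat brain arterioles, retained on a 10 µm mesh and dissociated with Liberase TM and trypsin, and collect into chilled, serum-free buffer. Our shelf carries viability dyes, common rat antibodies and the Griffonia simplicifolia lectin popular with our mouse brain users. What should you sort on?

Be careful of any choice that transfers a one-marker definition to a new kind of sample. The instrument collects everything bearing the marker, including populations absent from its original validation. Lectin binding would be your seven-gene match or your MPP8 signal, and proteins from other wall cells could end up in your endothelial catalogue.

There is one difference from those examples: your intended target may not be labelled at all, so tightening the gate would not rescue it. In these digests the lectin can stain smooth muscle and leave CD31-positive endothelium negative. This is unexplained, and not every lab finds it, so we ask you to check your own preparation.

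Bring a pilot stained with lectin-FITC, anti-CD31-PE and anti-CD11b in a third colour. Sort live, single, CD31-positive, CD11b-negative cells as endothelium. If a separate lectin-only population appears, collect it as presumptive smooth muscle, and compare its Acta2 and Myh11 transcripts with those of the CD31 fraction and whole cortex before committing samples to proteomics.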